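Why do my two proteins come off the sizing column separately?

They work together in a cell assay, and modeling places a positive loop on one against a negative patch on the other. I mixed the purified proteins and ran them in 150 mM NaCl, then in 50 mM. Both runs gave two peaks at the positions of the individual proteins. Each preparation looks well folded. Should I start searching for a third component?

Best answer: First try almost no salt. Ions screen the attraction between charged surfaces, and a column pulls apart whatever dissociates. Even partners that function in medium may need about 5 mM NaCl to travel together, with 10 mM enough to lose most of the complex.

Dialyze both into 20 mM HEPES, 5 mM NaCl, pH 7.2, and equilibrate the column to match. Add nothing from salty stocks. Combine them with the smaller protein in twofold molar excess, chill for five minutes on ice, and inject only if nothing precipitates.

Compare fractions by SDS-PAGE with those from each protein alone. You want both bands shifting together. Leftover basic protein may cling to the resin, which is an acceptable loss but no evidence of binding. A high-salt wash retrieves it, after which you must re-equilibrate.

These concentrations are only thinly supported, so step through 10, 20 and 50 mM to locate your limit. Low salt also invites artifacts, so confirm by native mass spectrometry near 5 mM ammonium acetate. Whether cells need a third component remains a separate question.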